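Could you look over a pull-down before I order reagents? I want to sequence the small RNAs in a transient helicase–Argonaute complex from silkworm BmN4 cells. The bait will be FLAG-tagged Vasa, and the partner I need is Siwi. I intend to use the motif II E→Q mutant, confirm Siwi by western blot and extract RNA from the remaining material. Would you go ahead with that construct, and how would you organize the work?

Yes, use the mutant. E→Q is a risk when it is borrowed for a complex in which nobody has validated it. In DDX43, for example, it reduces Ago3 recovery even though the protein clamps RNA with ATP. For an untested pair I would begin with wild type in EDTA and compare nucleotide conditions. Your pair is silkworm Vasa and Siwi, which this mutation is known to trap.

1. Sequence the plasmid to confirm the substitution and the reading frame of the tag.
2. Transfect parallel cultures with the mutant and a tag-only construct. Prepare independent replicates so that you can judge which RNAs are reproducibly enriched.
3. Harvest and lyse on ice under the established conditions for the Vasa trap, using RNase-free reagents with protease and RNase inhibitors. You don't need a new buffer screen.
4. Clear the lysates by centrifugation, match their total protein, and save some of each as input for both blotting and sequencing.
5. Bind to anti-FLAG beads for one hour at 4°C. Wash three times in cold buffer, handling the controls identically.
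6. Blot a small share of each sample for FLAG and Siwi. Look for good bait recovery and Siwi clearly above the tag-only background before spending money on libraries.
7. Extract RNA from the remaining beads and prepare small-RNA libraries alongside the inputs and controls.
8. Trim adapters, map the reads, and compare their lengths, strand orientation and enrichment across replicates.

Describe the reads as RNAs recovered with trapped Vasa complexes, since a single pull-down doesn't assign each RNA to a particular protein. Order the reagents and proceed with Vasa E→Q as you planned.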